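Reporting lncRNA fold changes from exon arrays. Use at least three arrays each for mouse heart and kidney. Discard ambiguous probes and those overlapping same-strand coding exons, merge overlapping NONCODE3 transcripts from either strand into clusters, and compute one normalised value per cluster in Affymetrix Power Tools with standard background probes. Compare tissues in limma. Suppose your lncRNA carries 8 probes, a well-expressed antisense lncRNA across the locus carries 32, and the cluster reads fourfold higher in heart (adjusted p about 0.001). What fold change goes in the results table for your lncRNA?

Let's draw the locus, with our lncRNA running one way under 8 probes and the antisense lncRNA running the other way under 32. Exon arrays use strand-specific targets, so these two sets of probes measure different RNAs. Our filtering removes ambiguous probes and same-strand coding overlap, but both sets survive it. We then merge transcripts from either strand, putting all 40 probes into one cluster.

Now we ask what that single value follows. Summaries such as RMA or PLIER fit a common expression pattern across the probes and limit the influence of those that disagree. The antisense transcript supplies 80% of the probes and is well expressed, so it will largely set the pattern. If it rises fourfold in heart, we could get approximately this result whether our lncRNA rises, stays flat, falls or is not expressed at all. Even a simple average of log signals would give about threefold with our transcript completely flat.

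Could the two be regulated together? They could, since overlapping transcripts sometimes are, but we would be assuming the very thing we set out to measure. The adjusted p value cannot help, because it only tells us that the cluster differs consistently between tissues.

So we enter no fold change for our lncRNA from this analysis, and mark it as unresolved from its antisense partner. The fourfold value belongs to the merged cluster and most likely reflects the antisense RNA. To get our number, we rebuild the clusters by strand, summarise our 8 probes alone, check that they exceed background, and rerun limma. If they are too weak, we use strand-specific RT-qPCR.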